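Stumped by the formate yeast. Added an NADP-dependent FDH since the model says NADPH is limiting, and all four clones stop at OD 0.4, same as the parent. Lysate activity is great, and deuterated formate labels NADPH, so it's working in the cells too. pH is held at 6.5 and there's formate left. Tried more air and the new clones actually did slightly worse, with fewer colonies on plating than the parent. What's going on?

My best bet is that oxidative stress is cancelling the enzyme's benefit. Formate inhibits respiratory complex IV, generating reactive oxygen species (ROS), and excess NADPH can add more, which fits poorer growth and plating with extra air. Extra NADPH lowers ROS in some settings, though, so check your strain.

Grow the parent and three clones with the scavenger butylated hydroxytoluene (10 mg/L, from a 1,000-fold acetone stock) or acetone alone, and measure ROS per OD with 20 µM dichlorofluorescin diacetate. Look for higher ROS in untreated clones, and for protection to lower it and lift their growth above the treated parent's. If so, keep the FDH, add cytosolic superoxide dismutase or glutathione reductase, and recheck ROS and growth. If ROS stays high, the test is inconclusive.

Repeat the colony counts per OD at matched times and both airflows, ideally with a catalytically dead FDH. If only the active enzyme hurts, the cost is metabolic (ROS, or formate drained from assimilation), whereas both hurting suggests expression burden. A weaker promoter should ease either.

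If ROS was never raised, or falls without a growth gain, parent and clones probably share another limit. If formate is the carbon source, suspect assimilation first. The cells may be growing on carryover or a supplement and stopping when it runs out. If you rely on the reductive glycine pathway, it also needs high CO2, which extra air strips out, so gas with 5 to 10% CO2. Next comes an exhausted co-substrate or nutrient, such as an auxotrophic supplement, nitrogen or a vitamin, which just needs topping up. Third is energy, because cytosolic NADPH is a poor respiratory fuel in baker's yeast, and the fix there is more NAD-dependent FDH.

To separate these, split plateaued cultures of the parent and one clone at the original aeration. Give separate portions nothing, 10% CO2, 10 mM glycine, fresh nitrogen with vitamins, trace metals and supplements, or 0.05% glucose, and follow OD for two or three days. Rescue by CO2 or glycine points to assimilation, by the nutrient mix to the medium, and by glucose alone to carbon or energy.

Also passage washed cells twice in fresh medium with and without formate. If both end up alike, formate was never supporting that growth. In that case, or if nothing rescues them, trace 13C-formate into protein amino acids to see where assimilation stops before building more strains.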